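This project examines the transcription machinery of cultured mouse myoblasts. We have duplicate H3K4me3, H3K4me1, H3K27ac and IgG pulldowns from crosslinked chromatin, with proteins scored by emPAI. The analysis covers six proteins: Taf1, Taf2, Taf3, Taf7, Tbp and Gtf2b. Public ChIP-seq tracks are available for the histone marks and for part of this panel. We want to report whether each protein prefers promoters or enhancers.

We will assign each protein according to whichever H3K4 pulldown recovers more of it. That comparison becomes misleading when a protein spreads around repressed promoters, as Polycomb subunits do. Recovery reflects all the fragments occupied, and those broad regions can be similarly low in both marks, leaving near ties that tip PRC2 toward false enhancer calls.

Our panel consists of TFIID subunits and TFIIB. None belongs to PRC1 or PRC2, and these factors bind compactly where transcription initiates. The cause of the bias is absent, so the ordinary comparison is appropriate.

1. We will average emPAI across duplicates and analyse proteins recovered at least fivefold above IgG.
2. We will call a promoter preference when H3K4me3 gives the higher score and an enhancer preference when H3K4me1 does. The H3K4me3/H3K4me1 ratio will accompany each call.
3. No protein needs a flag on grounds of identity. Should any pair of scores nearly tie, we will report it as ambiguous without inferring that the protein binds both kinds of element.
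4. For proteins with emPAI of about 0.1 or more, we will calculate emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] as a rough ranking of the activity of their bound regions.
5. As routine validation, we will correlate the available binned ChIP-seq signals with each mark and view both marks across the bound regions and several kilobases to either side. We will report agreement by class. No universal near-tie cutoff exists, so the margins of any wrong calls will guide ours. A separate tally excluding Polycomb is unnecessary because it would contain the same proteins.

Clear H3K4me3 enrichment will be reported directly as promoter preference, with no correction or additional experiment. The final table will describe where each factor is preferentially found and will make no claim that it binds there exclusively.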